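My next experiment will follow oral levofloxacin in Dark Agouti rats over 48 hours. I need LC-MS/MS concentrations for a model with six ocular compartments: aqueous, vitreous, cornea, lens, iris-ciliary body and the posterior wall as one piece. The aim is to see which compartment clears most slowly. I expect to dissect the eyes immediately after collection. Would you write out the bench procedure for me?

Immediate fresh dissection suits this design. Levofloxacin binds melanin strongly, which causes trouble when someone wants a separate retinal concentration: fragments of pigment epithelium and choroid cling to the retina and raise its reading. That job calls for 90 minutes in 10% formalin before separating the layers. Your model takes the posterior wall as one piece, so all those fragments stay in the sample where they belong. Fixing would gain you nothing and can lower tissue concentrations.

1. Label tubes for all six compartments and preweigh those that will hold tissue.
2. Euthanize the rat at its scheduled time. With the eye still in the orbit, take about 10 µL of aqueous using a 30G syringe.
3. Make a 20G puncture 2 mm behind the limbus and take up about 6 µL of vitreous in a glass capillary.
4. Enucleate and open the eye at the limbus. Transfer the cornea, iris-ciliary body and lens to their tubes, cleaning the instruments between tissues.
5. Clear the remaining vitreous from the cup. Put the retina, pigment epithelium, choroid and sclera together in one tube.
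6. Weigh the tissues and keep all samples frozen until extraction.
7. Homogenize the tissues in ethanol:water (4:1) containing 100 mM ammonium hydroxide. The base improves levofloxacin recovery from melanin severalfold, to around 60%. Extra washes add little, so leave them out.
8. To document recovery in your hands, incubate 1 µM levofloxacin with 1 mg/mL Sepia melanin for two hours, spin it down, and measure what your solvent recovers from the pellet.
9. Centrifuge the homogenates and assay the extracts and fluids, expressing results per gram or per milliliter.
10. Fit your model to these fresh-dissection concentrations and rank the six compartments by how slowly their levels decline.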